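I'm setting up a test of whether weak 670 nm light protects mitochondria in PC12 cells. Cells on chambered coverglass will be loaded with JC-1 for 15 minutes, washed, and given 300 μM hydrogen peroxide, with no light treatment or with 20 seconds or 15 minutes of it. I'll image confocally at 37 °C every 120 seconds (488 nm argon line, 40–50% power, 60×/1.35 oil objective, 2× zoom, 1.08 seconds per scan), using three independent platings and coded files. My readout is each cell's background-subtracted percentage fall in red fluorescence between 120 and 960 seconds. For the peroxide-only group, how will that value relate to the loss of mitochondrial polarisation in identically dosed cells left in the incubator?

Your red signal starts with JC-1 accumulating in polarised mitochondria and forming aggregates. Depolarisation disperses them into green monomers, which is the loss you want to measure. But dye can also be destroyed by the laser, and after washing there is little reservoir to replace it.

Seven further scans separate your 120 and 960 second readings. That sounds mild, but 40 to 50% argon power through a 1.35 aperture at 2× zoom is harsh illumination for photolabile JC-1 aggregates. As a rough illustration, losing just 3 to 5% per scan removes 20 to 30% of the signal, comparable to or greater than what 300 μM peroxide might do in 14 minutes. Excited dye also generates reactive oxygen inside mitochondria, so scanning can add real depolarisation that incubator cells never experience.

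Some dye will also leak out after washing. That is probably a smaller loss over this interval, but background subtraction corrects neither route, and both end up in your percentage.

I expect your value to overstate the depolarisation in incubator cells, possibly with imaging causing most of the fall. To measure how much, scan peroxide-free cells on the same schedule, and compare repeatedly scanned peroxide-treated fields with fresh fields imaged only at 960 seconds. Then reduce the power to a few percent and take fewer frames until untreated cells hold steady. Record green as well, with FCCP as a depolarised reference, although the ratio won't fully correct bleaching because the two forms bleach differently.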